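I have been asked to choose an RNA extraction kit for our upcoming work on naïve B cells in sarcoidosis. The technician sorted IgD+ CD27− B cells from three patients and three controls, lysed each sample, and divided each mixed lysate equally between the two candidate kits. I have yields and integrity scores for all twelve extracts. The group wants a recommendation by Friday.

Seeing patients, controls and that gate together makes me think of stray memory cells. Their frequency can follow disease and imitate an expression change in naïve cells. Could that affect my answer?

It cannot, because both kits received halves of the same lysate. Whatever cells were sorted, their RNA went equally to both sides of my comparison.

I will therefore do the ordinary paired analysis. For each donor I will calculate the log ratio of yields and the difference in integrity, plot the six pairs, and recommend the kit that gives more intact RNA. This needs no receptor sequencing. Nor is there any reason to request CD20, CD21 and CD24 gates, which sacrifice cells, have been tried only computationally and do not remove disease confounding.

The later comparison of patients with controls is a separate matter. Fluorescence sorts seem much cleaner than CITE-seq gates, but reports conflict, and rerunning the sort markers cannot prove identity. Whoever does that analysis should check each donor's receptor mutations. The kit decision can proceed today.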